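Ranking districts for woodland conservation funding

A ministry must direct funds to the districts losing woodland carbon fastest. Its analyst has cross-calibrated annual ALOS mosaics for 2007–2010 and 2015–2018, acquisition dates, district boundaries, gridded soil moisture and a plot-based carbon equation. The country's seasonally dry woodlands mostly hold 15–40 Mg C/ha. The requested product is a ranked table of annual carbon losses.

The ranking depends on first dealing with offsets between the satellite paths that make up each mosaic. A 0.5 dB offset over eight years resembles change of 1.5% annually, while true net change may be a few tenths of a percent. A district can lie within one path, so summing its pixels does not cancel the error.

Averaging years only dilutes a bad acquisition. Regression on soil moisture may also leave stripes, probably partly because the provider has already adjusted the paths. Use the change data to decide which years to trust.

1. Aggregate linear power to one hectare. For each of the 16 early–late pairs, compute 100 × (late − early)/(early × years elapsed).
2. Take a window covering at least three or four paths, initially 240 km across track and 90 km along it.
3. Divide each change map by days between acquisitions, which isolates path combinations.
4. Find each segment's first and third quartiles, which reveal large anomalies. For subtle shifts, find the fraction of its pixels above 10 Mg C/ha whose change exceeds the median across all pairs.
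5. Flag segments with any statistic beyond its 10th–90th percentile range over all segments and pairs in the window.
6. Repeat in steps of one-third of the window's width or height. Exclude an area from a pair when over half its windows flag it.
7. At full resolution, average each period's backscatter and dates, weighting every year by its surviving pairs.
8. Convert to carbon, subtract, and divide by each pixel's interval. Multiply by pixel area, sum by district and rank.

Model the weighted standard error against backscatter at stable sites and propagate it with calibration error, allowing for spatial correlation. Verify that seams fade, stable sites stay steady and known clearings persist.

The advantage over moisture correction is unquantified, so compare both at stable sites, and see whether ranks survive other windows and percentiles. Period-wide bias and brief disturbances can go unseen. Exclude dense forest, since backscatter saturates around 50–75 Mg C/ha.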